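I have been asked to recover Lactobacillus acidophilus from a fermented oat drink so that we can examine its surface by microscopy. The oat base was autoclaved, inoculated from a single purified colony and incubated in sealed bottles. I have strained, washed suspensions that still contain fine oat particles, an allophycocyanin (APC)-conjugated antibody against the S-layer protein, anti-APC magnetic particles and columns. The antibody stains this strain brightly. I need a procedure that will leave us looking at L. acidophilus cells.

My first question is what else could ride through the column with a labelled cell. In a mixed community, other species can adhere to the target and be captured however specific the antibody is, and column washes leave them attached. That calls for 15 minutes in 0.25% trypsin-EDTA at 37 °C between bead binding and the column.

These bottles, however, held a sterilised base and received one purified strain. There is no second species to attach. Digestion would have no bacterial neighbours to release, and it might trim the surface we want to examine. I will run the ordinary separation.

1. I will stain the suspension with the APC antibody for 15 minutes at room temperature, then wash it, spinning at 13,000 × g for 5 minutes.
2. I will resuspend the pellet in 100 µL PBS containing 2 mM EDTA and 3% heat-inactivated fetal bovine serum.
3. I will add 10 µL anti-APC particles and leave the tube at 4 °C for 15 minutes.
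4. I will wash in magnetic separation buffer with the same spin and resuspend in that buffer.
5. I will condition a column, load it in the magnet and wash it three times with separation buffer, saving the flow-through.
6. I will take the column out of the magnet and elute in 500 µL buffer.

Afterwards I will run both fractions on the cytometer, setting gates with stained and unstained broth cultures of the strain. A stained sample of uninoculated oat base will show me where the food particles fall. Most APC-positive cells should be in the eluate. If many have escaped, I will check bead binding and column loading. Once I have confirmed that the fluorescence outlines the cells, the eluate can go for imaging.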